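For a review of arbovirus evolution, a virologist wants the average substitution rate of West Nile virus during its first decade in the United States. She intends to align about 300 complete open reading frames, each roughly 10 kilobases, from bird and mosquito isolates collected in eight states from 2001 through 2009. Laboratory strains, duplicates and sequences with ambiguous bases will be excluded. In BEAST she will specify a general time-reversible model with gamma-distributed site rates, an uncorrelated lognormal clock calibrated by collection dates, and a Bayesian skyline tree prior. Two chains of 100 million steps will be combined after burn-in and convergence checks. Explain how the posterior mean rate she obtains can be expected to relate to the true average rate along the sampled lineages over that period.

I first want to know whether eight years provides enough change to calibrate a clock. West Nile virus evolves at roughly 4 to 6 × 10⁻⁴ substitutions per site per year, so a 10-kilobase reading frame gains about four to six changes annually, or roughly 30 to 50 across the window. Calibration would struggle if lineages gained only a change or two overall. With 300 dated sequences, she is far from that limit, and saturation is negligible at such low divergence.

Next I wonder what handling adds. Freezing stops replication, which is why collection dates are the right ones to use. Growing isolates in cell culture can select mutations, while reverse transcription and PCR introduce errors. However, consensus sequencing hides most copying errors, and a passage or two typically fixes few or no changes. To distort the rate seriously, these would have to add several changes per genome, especially in later years. With laboratory strains excluded, that seems unlikely.

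Could the filtering matter? Dropping identical sequences slightly favours lineages that changed, and dropping ambiguous ones removes some mixed infections. Identical full reading frames should be a small minority at this rate, so I expect little effect.

Her posterior mean should therefore lie close to the true average along the sampled lineages, probably around 4 to 6 × 10⁻⁴ substitutions per site per year, with a credible interval of roughly 10 to 20 percent either side. She should report the branch-length-weighted mean rate, which matches the quantity she wants.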